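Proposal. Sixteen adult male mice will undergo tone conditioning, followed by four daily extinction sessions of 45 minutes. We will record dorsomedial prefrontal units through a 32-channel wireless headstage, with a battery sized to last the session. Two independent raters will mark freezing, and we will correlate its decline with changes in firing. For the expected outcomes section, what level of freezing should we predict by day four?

Review. I would hold back from giving a number, because the tool that collects one of your variables rides on the animal that supplies the other. In such arrangements the tool can change the behaviour, and the most troublesome change is one that imitates what you intend to count.

Here a mouse that has lost its fear, but sits still under the headstage, may be marked as freezing. Day four would then look too high, extinction would seem incomplete, and neurons active during rest might be credited with persistent fear. The evidence is too slight to give the size of this error, or to say whether habituation reduces it.

Indeed, you may get no usable freezing score. Adult males, despite their size, can park a wireless headstage on the floor or against a wall, nose down or head to one side, probably because it is burdensome. Frozen and resting mice look alike in that position, and your raters could agree perfectly without being right.

Make scorability the first milestone. Using the lightest, best-centred assembly available, film habituated, unconditioned mice for 45 minutes with and without it, from the side as well as overhead. If it produces propping, or immobility beyond normal daily variation, reduce the load or move to a counterbalanced tether with a commutator, and repeat. State the fallback in the proposal too: if ambiguous time remains common, freezing will come from a separate cohort on the same protocol without the device, and firing will be compared between tones and baseline.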